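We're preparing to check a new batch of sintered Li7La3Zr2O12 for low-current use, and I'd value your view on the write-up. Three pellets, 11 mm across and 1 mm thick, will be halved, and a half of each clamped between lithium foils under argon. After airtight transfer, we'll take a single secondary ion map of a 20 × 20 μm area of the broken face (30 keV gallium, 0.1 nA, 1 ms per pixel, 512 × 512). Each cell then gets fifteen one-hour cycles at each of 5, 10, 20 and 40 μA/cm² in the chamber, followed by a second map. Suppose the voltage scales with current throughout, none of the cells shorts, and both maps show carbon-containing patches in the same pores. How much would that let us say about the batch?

Your second map differs from the first in beam history as well as cycling, so the dose is worth checking. Each map takes about 262 seconds and delivers 4 × 10^16 ions/cm², eroding and implanting over roughly tens of nanometres. Gallium can change garnet conductivity, but a skin that thin over a 20 μm square cannot appreciably affect a millimetre-thick cell.

Carbon could also accumulate during sixty hours in the chamber. However, your patches were already in the same pores beforehand, so cycling did not create them. Carbonate or processing residue is plausible, though carbon signal alone cannot distinguish them. Compare positions rather than brightness, since the first scan cleans the surface.

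You can therefore report that all three sampled pellets showed approximately ohmic behaviour without shorting over sixty cycles at up to 40 μA/cm², which reasonably supports using the batch under similar conditions. Give the area-specific resistance (including interfaces), temperature, clamping pressure and charge passed. With half-hour half-cycles, the maximum is 0.02 mAh/cm², or about 0.1 μm of lithium, so deeper plating and higher currents remain untested. Describe the carbon as pre-existing in the mapped fields and compatible with this performance.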